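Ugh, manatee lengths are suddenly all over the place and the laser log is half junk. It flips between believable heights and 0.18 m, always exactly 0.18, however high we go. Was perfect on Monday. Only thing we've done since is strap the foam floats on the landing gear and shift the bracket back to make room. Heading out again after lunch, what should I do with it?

The laser is almost certainly hitting one of the new floats, or a strap or leg now in its view. A fixed 0.18 m at every height means it is seeing something that travels with the drone, and the flipping suggests that it sits right at the edge of the beam.

Before you head out:

- With the props off, look about 18 cm from the sensor for the culprit, including strap tails that could blow across in flight.
- Move the float outward or reposition the bracket, and tape down loose ends. Leave several centimetres of clearance around the view of both lenses, keeping the drone balanced and the laser pointing straight down.
- Aim it at a wall a measured few metres away and wiggle the floats, straps and cable. You want the right distance with no 0.18 readings.
- If it persists, take the floats off. If that doesn't clear it, check for a leg or bracket edge in view, wipe the lenses and reseat the connector, which may have been strained in the move.
- Hover for a minute at working height over something of known length, then fly a few gentle passes, since prop wash can shift things that looked fine on the bench. Remeasure the vertical offset between laser and camera if it changed.

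If you can't get a clean log in time, go back to Monday's setup, provided you're comfortable flying without floats. Otherwise keep them on and get a known length at water level into the frame with each manatee for scale.

The flights you've already done are probably recoverable. Remove every 0.18 before any averaging or smoothing, check that the remaining heights follow the shape of the barometric trace, and recalculate using frames with a good reading within about a second during a steady hover. For longer gaps, use barometric height corrected against good laser readings on either side, and flag those lengths as less certain.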